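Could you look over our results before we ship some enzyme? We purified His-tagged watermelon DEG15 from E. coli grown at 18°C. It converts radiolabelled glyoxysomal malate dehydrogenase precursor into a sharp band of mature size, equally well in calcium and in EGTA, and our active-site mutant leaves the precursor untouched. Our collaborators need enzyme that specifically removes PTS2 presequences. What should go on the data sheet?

Your cleavage is undiminished in EGTA, although specific processing is attributed to the calcium-favoured dimer. That suggests general protease activity, which is enough to mature this particular precursor. Even an unrelated protease cuts its junction correctly. Your mutant shows only that DEG15 did the cutting.

Hold the shipment and translate labelled thiolase and glyoxysomal citrate synthase precursors. Spin them at 50,000 × g for 20 minutes, then mix 10 µL of each with 10 µL of fresh, intact enzyme. Try 2 mM calcium plus calmodulin against 2.5 mM EDTA/EGTA at 30°C, for three hours and overnight. Write "specific processing" only if both give clean bands at their mature markers, with none in the buffer or mutant lanes. These conditions still need validation, so borrow plant-derived dimer as a positive control if you can.

Be prepared for neither precursor to be cut, whatever you add. In that case, fail the batch and suggest that your collaborators address their question by complementing a deg15 knockout plant.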